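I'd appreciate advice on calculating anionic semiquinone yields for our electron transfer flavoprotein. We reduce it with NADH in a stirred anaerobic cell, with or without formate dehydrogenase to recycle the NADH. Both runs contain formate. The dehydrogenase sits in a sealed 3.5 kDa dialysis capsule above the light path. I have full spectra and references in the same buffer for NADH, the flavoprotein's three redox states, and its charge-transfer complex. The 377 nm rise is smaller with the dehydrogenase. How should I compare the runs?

Fit the full spectra with the references you already have, and compare the fitted semiquinone yields. Such references become unreliable when a partner binds the flavoprotein and changes the radical's spectrum. That would call for a mixing control and spin counting by electron paramagnetic resonance. Your dehydrogenase is behind a membrane that neither protein can cross, so it cannot bind the flavoprotein, and those extra measurements are unnecessary.

Subtract the buffer baseline and fit each spectrum as A(λ) = path length × Σ εᵢ(λ)cᵢ. Include oxidized protein, semiquinone, hydroquinone, the charge-transfer complex and NADH. Keep concentrations nonnegative and total flavin fixed, but let NADH vary freely because it is being replenished. Inspect the residuals, then divide semiquinone concentration by flavoprotein concentration at matched times, using replicates to estimate uncertainty.

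Avoid converting the 377 nm change directly into yield, since NADH and hydroquinone also contribute there. Continued NADH supply may, for instance, drive more flavin to hydroquinone. The ordinary fit will show whether that explains the smaller rise.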